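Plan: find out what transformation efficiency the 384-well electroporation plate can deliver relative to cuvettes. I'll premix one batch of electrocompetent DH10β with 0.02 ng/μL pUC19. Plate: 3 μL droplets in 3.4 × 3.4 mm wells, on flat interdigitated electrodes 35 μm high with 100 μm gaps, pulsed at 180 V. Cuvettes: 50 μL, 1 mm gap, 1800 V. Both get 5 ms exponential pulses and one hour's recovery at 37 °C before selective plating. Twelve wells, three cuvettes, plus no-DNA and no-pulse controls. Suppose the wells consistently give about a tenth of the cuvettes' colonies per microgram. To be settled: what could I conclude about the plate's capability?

Both formats have a nominal field of 18 kV/cm, but only the cuvette applies it throughout the sample. A 3 μL droplet spread over 3.4 × 3.4 mm is about 260 μm deep, while the electrodes are only 35 μm high. Above them, the field decays over roughly 50–100 μm, assuming finger widths similar to the gaps. Only around a tenth to a quarter of the cells would therefore see anything near the intended field.

Transformation of E. coli falls steeply as the field weakens, yet all the DNA counts in the denominator. That alone could produce most or all of a tenfold deficit. Replicates share this geometry, and the no-DNA and no-pulse controls cannot reveal it.

Raising the voltage would reach more cells, although killing or arcing near the electrodes may limit the gain. I should sweep voltage and pulse length and try shallower fills, measuring survival alongside colonies per microgram.

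I could conclude that the plate gives a tenth of cuvette efficiency at these settings, but its achievable efficiency remains unmeasured and may be considerably higher.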